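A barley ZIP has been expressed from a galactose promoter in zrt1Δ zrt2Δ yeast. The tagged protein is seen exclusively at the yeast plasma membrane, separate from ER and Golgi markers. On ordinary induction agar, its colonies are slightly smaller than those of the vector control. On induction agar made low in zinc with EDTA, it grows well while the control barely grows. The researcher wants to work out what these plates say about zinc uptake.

Start from the balance that governs the cytosolic pool:

Change in cytosolic zinc = uptake + release from organelles − sequestration and use.

An ER or Golgi ZIP increases the release term. That can apparently create a harmful excess even in an uptake mutant, so poor growth with such a protein calls for a rescue test with the cell-permeable chelator TPEN.

The barley protein, however, is at the plasma membrane. It contributes to uptake and provides no route out of the organelles, so ordinary complementation applies.

Deleting ZRT1 and ZRT2 makes uptake small. EDTA reduces it further, until zinc supply limits growth. A functioning surface importer restores that supply, and its strain should therefore outgrow the vector control on low-zinc medium. An expression burden could explain the slightly smaller colonies on ordinary agar, but would not explain this advantage.

The researcher should compare equal-density serial dilutions of independent transformants on the EDTA plates, keeping zinc-replete plates as a viability control. If the advantage holds, the protein complements the mutant, supporting zinc uptake. No TPEN rescue test is needed.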